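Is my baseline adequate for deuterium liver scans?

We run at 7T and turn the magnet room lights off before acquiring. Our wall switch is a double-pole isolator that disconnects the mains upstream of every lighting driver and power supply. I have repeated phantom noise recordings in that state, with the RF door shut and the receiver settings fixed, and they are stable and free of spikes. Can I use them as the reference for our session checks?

Your switch cuts the supply ahead of all the lighting electronics, and that settles it. Dark fittings can add noise at the deuterium frequency when a control leaves their drivers powered. An on/off comparison can then miss the interference, and the reference has to be taken with the breaker off. Your isolator already removes that power, so a trip to the breaker would add nothing. Use the recordings you have. Keep switching off at the wall, and compare each session's noise with your baseline at matching gain and bandwidth and similar loading.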